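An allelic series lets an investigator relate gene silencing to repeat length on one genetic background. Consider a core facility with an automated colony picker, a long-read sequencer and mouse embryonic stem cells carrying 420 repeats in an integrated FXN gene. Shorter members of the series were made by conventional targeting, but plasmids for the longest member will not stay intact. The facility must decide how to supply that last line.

The productive step is a double-strand break beside the existing tract. Electroporate wild-type Cas9 protein complexed with one guide cutting about 15 bp away, without a donor, and size 200–300 clones. Most will keep their length, while about three in a hundred should gain 100–240 repeats. Automation cannot rescue a treatment that yields nothing, which is the risk with the seemingly gentler nickase. Its success at C9orf72 does not predict success at FXN. The evidence is slim and varies among laboratories, so measure the yield on one plate first.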